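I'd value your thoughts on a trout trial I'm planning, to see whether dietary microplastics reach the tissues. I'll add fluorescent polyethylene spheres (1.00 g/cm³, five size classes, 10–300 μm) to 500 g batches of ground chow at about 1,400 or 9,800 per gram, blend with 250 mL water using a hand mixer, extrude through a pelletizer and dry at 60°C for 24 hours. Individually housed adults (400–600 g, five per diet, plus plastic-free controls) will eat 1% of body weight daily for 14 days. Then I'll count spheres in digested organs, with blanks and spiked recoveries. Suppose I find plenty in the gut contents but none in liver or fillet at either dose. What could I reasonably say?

Your zero depends on how many spheres went in and how well you would see any that crossed. A 500 g fish eats about 70 g over the trial, which means roughly 100,000 spheres at the low dose and 700,000 at the high dose.

Clumping could make daily portions uneven, but each holds thousands of spheres, and fourteen feeds average out much of the variation. Even a twofold dosing error would leave ample exposure, and plentiful spheres in the gut confirm delivery.

I also wondered whether fresh spiked spheres fairly represent ones that have been pelleted, dried and eaten. Lost fluorescence would make recovery look better than it really was. However, 60°C is well below polyethylene's melting range, and your gut counts show that spheres remain visible after that history. Just make sure the smallest class appears in both the gut counts and the recoveries, with spikes added before digestion, since those spheres are the likeliest both to cross and to be missed.

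With good recoveries, you could reasonably say that these 10–300 μm polyethylene spheres were ingested but did not detectably accumulate in the liver or fillet of adult trout over 14 days at either dose. That is a credible result, as particles this large cross intact gut poorly. Report a detection limit based on recovery and the fraction of each tissue examined. The finding would not extend to smaller particles, fibres, weathered plastics or longer exposures.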